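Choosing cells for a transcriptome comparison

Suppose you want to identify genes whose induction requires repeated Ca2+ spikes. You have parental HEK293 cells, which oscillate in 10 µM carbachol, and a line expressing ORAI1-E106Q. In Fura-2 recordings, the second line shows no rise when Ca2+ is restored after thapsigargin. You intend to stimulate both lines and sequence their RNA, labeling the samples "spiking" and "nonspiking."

Verify the "nonspiking" label before collecting RNA. E106Q can flatten the add-back while HEK293 cells keep oscillating, probably because influx too small for Fura-2 refills their stores. Genes that require spikes could then be induced in both groups and missed.

Image both lines beside ORAI1/2/3 triple knockouts in carbachol and 2 mM Ca2+. Cover your whole induction period, since persistence with mutants beyond about 15 minutes is uncertain. If mutant spiking outlasts the knockouts' few initial spikes and stops in 5 µM Gd3+, entry probably remains. In that case, use the knockouts as your nonoscillating group.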